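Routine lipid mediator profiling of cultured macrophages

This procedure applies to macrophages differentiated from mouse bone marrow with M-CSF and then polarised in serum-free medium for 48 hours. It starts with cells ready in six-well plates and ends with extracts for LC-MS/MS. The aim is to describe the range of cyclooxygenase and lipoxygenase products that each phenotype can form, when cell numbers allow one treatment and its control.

1. Choose ready-made, sterile-filtered Staphylococcus aureus-conditioned medium, all from one batch. This choice matters most, because A23187 (2.5 µM, 15 minutes) can trigger these cells weakly and understate their COX and 5-, 12- and 15-LOX capacity.
2. Match donors by sex, as females may yield severalfold more product.
3. Replace the medium with 1.5 mL PBS plus 1 mM calcium chloride to support calcium-dependent enzymes.
4. Stimulate with 15 µL (1% v/v) for 3 hours at 37 °C. Controls for each phenotype receive 1% uninoculated broth, so that broth effects are accounted for.
5. Quench the supernatant in 3 mL ice-cold methanol with deuterated standards to track recovery. After more than 2 hours at −20 °C, spin, acidify and extract on C18.
6. Verify the response yourself, since laboratories disagree and the evidence is thin. For each class, protein-normalised stimulated output divided by control output should clearly exceed one.
7. Inspect viability and a cell-free stimulus blank to exclude damage and background. Retune dose and time if induction or survival is poor.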